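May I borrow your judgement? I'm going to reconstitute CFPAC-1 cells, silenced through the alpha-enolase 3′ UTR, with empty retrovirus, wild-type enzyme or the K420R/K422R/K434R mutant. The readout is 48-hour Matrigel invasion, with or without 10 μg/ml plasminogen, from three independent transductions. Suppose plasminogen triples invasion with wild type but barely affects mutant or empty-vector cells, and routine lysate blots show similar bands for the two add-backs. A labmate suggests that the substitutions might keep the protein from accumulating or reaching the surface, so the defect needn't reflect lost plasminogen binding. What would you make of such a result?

The assay responds to how many cells end up beneath the membrane, so it reports plasminogen binding only indirectly. A mutant that was absent, stranded inside the cell, or displayed but unable to bind would resemble empty vector in each case. Your labmate's alternatives therefore have to be weighed on other grounds.

Poor accumulation is largely answered by the blots. Erasing a threefold response should take a substantial shortage of protein, which similar bands exclude, provided both are clearly stronger than the residual endogenous band in empty-vector cells.

Surface delivery is the fairer question, because only a small fraction of enolase is outside and a lysate blot cannot see that pool separately. However, export would have to fail almost completely to give your result. Lysine-to-arginine changes preserve charge, normal accumulation argues against gross misfolding, and these residues are not an established export signal. By contrast, plasminogen's kringles recognise lysines, particularly a C-terminal one such as K434, and generally bind arginine less well. Lost binding is the direct chemical prediction, whereas failed export needs an additional, unexpected effect.

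A catalytic defect could also reduce cell number or movement, but these are not catalytic residues, and such a defect should lower invasion without plasminogen too. Similar baselines for the two add-backs would dispose of it.

I would read the result as good evidence that alpha-enolase supports plasminogen-driven invasion through these lysines, most likely by binding plasminogen at the surface. The wild-type rescue also argues strongly against an off-target effect of the silencing. To state that binding itself is lost, compare surface enolase and labelled plasminogen binding by flow cytometry on live cells, using an antibody that recognises both forms and a lysine analogue as competitor. I would expect similar surface enolase with reduced binding in the mutant.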